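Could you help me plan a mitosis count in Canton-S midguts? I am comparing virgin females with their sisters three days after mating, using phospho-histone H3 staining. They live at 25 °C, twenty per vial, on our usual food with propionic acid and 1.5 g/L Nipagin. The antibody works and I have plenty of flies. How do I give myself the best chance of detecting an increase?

Most people would dissect more guts, but that cannot fix a stressed control. Virgin vials can grow microbial slime, probably because no larvae disturb the food, and the resulting stem cell divisions can mask the mating response.

First inspect trial vials of virgins daily for a glossy film. If it appears, give both groups about 3 g/L Nipagin with matched solvent. That dose is a rule of thumb, so confirm clean surfaces and normal survival and laying. Transfer everyone every day or two, and distrust any null unless virgin counts are low.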